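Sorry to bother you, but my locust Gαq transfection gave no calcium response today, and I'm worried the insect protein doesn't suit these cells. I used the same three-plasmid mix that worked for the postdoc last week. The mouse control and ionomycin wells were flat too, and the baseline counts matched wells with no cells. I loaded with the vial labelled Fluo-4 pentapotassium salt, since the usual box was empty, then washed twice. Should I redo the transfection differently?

Keep the transfection as it is, because the problem is the dye. Fluo-4 pentapotassium salt can't cross cell membranes, so your washes removed it. That explains the blank-level baseline and flat ionomycin wells, and means today's run says nothing against the locust protein.

You need Fluo-4 AM. Load at 2 to 4 µM with 0.02% Pluronic F-127 in HEPES-buffered HBSS for 45 minutes at 37 °C, wash gently and rest for 20 minutes. Add 2.5 mM probenecid if your usual protocol includes it. Cal-520 AM or Fluo-8 AM would also work if you can borrow some.

Check one well first for a baseline above blank and a clear ionomycin response. Any healthy wells that haven't had agonist or ionomycin can be reloaded. It's an easy mix-up with such similar labels.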